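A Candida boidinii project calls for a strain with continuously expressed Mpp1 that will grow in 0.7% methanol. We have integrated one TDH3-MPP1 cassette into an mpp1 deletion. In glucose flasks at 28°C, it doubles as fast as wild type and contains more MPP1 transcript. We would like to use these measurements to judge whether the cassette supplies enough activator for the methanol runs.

Let g be transcript supplied per cassette, n the copy number, and N the native transcript level. Relative supply is approximately R = ng/N.

On glucose, N is small, so R looks generous. On methanol, N rises sharply, g can fall, and previously made protein dwindles. R therefore drops well below one just when Mpp1 is needed. Expect weak target expression and no growth from one cassette.

It follows that dosage must be estimated after induction, as n ≈ N/g. Measure both terms before the shift and hourly for four hours, normalized to ACT1 and calibrated to a glucose-grown native-promoter complement. Use the later values.

Transcript does not guarantee function, and few strains have been characterized, so test one, two and three verified copies against that complement. Mpp1 drives both formaldehyde formation and removal, so follow supernatant formaldehyde with Nash reagent during several days of growth. Accept the lowest n matching both growth and clearance, recognizing that three may still fall short.

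Finally, N responds to methanol while n is fixed. If the normal concentration response matters, retain the native promoter.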